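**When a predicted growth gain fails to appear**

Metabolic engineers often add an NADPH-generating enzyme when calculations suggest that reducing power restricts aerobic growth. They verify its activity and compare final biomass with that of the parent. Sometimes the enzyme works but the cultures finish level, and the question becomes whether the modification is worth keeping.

A tie does not prove that NADPH was sufficient. The enzyme may raise reactive oxygen species (ROS) enough to offset its contribution, especially on substrates such as formate that inhibit respiration. Activity assays cannot detect this penalty.

To expose it, cross genotype with antioxidant protection. Grow at least three independent clones per strain through several passages, with solvent alone or with a scavenger such as butylated hydroxytoluene, starting at 10 mg/L. Calculate each strain's treated-to-untreated biomass ratio, then divide the engineered strain's ratio by the parent's, estimating uncertainty on the log scale. A concealed benefit is indicated only when this value exceeds one and the engineered strain leads under protection.

Measure ROS in all four conditions. Levels that remain high make the result inconclusive. Levels that never rose, or decline without added growth, point toward flux, ATP or assimilation. A rescue confirmed by a second protective mechanism justifies pairing the construct with an antioxidant enzyme.

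The evidence is thin and varies by laboratory, so each new host and substrate needs its own test.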